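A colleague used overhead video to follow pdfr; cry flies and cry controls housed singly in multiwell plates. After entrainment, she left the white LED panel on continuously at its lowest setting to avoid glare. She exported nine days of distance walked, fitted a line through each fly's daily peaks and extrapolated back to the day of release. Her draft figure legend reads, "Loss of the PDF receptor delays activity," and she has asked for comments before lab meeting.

The legend claims more than one panel setting can show. Light still reaches these flies through the visual system, and with both CRY and PDF signaling gone, brightness affects when activity peaks. A receptor mutant's delay of several hours can vanish under stronger light. The controls barely respond, so their steadiness gives no warning, and filming the flies changes none of this. I recommend the following.

1. Above all, vary the illumination. Use roughly 30, 300 and 1,000 lux, measured under the plate lids, with about 30 flies of each genotype per level. Match entrainment and well temperature. Note the LED type and, ideally, irradiance, because lux compares poorly across spectra.
2. Film for nine days, but score phase as the peak of a cosine fitted to each fly's second day. Drop the regression, because double-mutant rhythms fade within four or five cycles.
3. Tabulate rhythmicity and period for every group. Over half the double mutants may score arrhythmic across days three to nine. They also run about two hours fast, so even day two contains drift.
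4. Find the circular means and calculate d, mutant minus control, at each level. Wrap it as ((d + 12) mod 24) − 12. Resample flies within groups to test whether d changes with illumination. Insert extra levels wherever a jump nears twelve hours, since its direction is then ambiguous.
5. Run the whole series again, allowing for two or three hours of variation between runs. Keep "delays" only if the delay holds throughout.

For lab meeting, she can say that activity peaked later at her measured intensity, adding that brighter light may remove or reverse the difference. Any claim about the clock itself needs PER amplitude and nuclear versus cytoplasmic staining in the fifth small ventral lateral neuron and CRY-positive dorsal lateral neurons. Infrared filming in darkness would not settle it, because these mutants are mostly arrhythmic there.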